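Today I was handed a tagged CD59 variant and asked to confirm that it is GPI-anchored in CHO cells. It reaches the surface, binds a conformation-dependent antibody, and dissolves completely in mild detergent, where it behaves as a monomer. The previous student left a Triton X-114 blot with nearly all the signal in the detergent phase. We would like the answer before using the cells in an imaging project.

Calling this anchored from the existing blot would confuse hydrophobicity with a GPI anchor, because a transmembrane form would enter detergent too. I need to see a change caused by the phospholipase PIPLC.

Does the sample need anything special first? Misfolded or insoluble proteins can linger in the aqueous phase, apparently with their lipid tucked inside aggregates. Those call for guanidine before partitioning and its removal before digestion. This variant is folded, fully soluble and monomeric, so there is no aggregate to conceal anything. The ordinary native assay is the right one.

I will lyse in cold 2% Triton X-114, clear the lysate, separate at 37°C and redilute the detergent phase. Half will get PIPLC and half will get buffer. After another separation, I will blot equal proportions and reprobe for an endogenous anchored protein to check the enzyme. If the detergent band drops only with PIPLC, I will report an anchor, even if the aqueous gain is modest, since cleaved protein can stick poorly to PVDF.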